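BioID is meant to identify a protein's neighbours, using an attached enzyme that marks them with biotin. A neighbour must also accept the mark, however. Some do so poorly, possibly for lack of exposed lysines, and are overlooked despite being close.

Screens for immune receptors that recognise healthy tissue have a similar gap. T cells may recognise normal cells and discharge their granules while making almost none of the cytokine TNFα, probably because making it takes stronger stimulation. In both methods, a blank can mean that only an additional requirement went unmet.

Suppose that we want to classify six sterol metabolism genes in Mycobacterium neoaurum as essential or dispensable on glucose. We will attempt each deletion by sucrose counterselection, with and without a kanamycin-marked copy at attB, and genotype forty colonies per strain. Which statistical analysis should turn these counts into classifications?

These counts also depend on more than the property of interest. Viability corresponds to proximity or recognition, while arising, competing and surviving sucrose correspond to accepting biotin or making cytokine. If a second copy helps with those hurdles, a dispensable gene will look essential. Fisher's exact test would establish only that recovery differs.

In M. smegmatis, a deletion recovered only in a merodiploid can prove fully viable, which is reason to check its relative. For each such gene, transform the deleted merodiploid with equal amounts of empty and gene-carrying attB vectors, separately, using a new marker. Select only for that marker, screen for loss of kanamycin resistance, and confirm nulls by PCR and Southern blot.

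The quantity to analyse is verified swaps per microgram. Similar yields mean that the gene is dispensable, and supply the null. Swaps with the gene-carrying vector alone support essentiality. If neither vector swaps in this species, leave the gene unclassified until it has been tested by regulated depletion.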